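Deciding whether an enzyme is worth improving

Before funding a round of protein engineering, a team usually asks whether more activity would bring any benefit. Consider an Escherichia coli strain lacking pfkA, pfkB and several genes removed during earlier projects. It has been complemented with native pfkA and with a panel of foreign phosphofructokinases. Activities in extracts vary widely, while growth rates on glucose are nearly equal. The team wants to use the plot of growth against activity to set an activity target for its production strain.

A quick reading would set the target too low, by concluding that the weakest enzyme already supplies all that a cell can use. The flat plot shows only that something else limits this particular strain. If that is damage acquired during its construction, a healthy production strain may need much more activity.

The height of the plateau must therefore be compared with wild type. Culture the unedited ancestor, the empty-vector host and the pfkA-complemented host in the same glucose medium. Obtain each rate from the linear part of ln(OD) against time, and divide the complemented rate by the ancestral one.

A ratio near one supports the view that the enzymes suffice for normal growth. A modest shortfall may reflect plasmid burden or expression level. A large shortfall calls for a new host, made by deleting only pfkA and pfkB in a healthy production background. Repeat the controls there, and redraw the plot with the whole panel. Set the target from that curve, at the intended copy number, since multicopy expression can flatter a weak enzyme.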